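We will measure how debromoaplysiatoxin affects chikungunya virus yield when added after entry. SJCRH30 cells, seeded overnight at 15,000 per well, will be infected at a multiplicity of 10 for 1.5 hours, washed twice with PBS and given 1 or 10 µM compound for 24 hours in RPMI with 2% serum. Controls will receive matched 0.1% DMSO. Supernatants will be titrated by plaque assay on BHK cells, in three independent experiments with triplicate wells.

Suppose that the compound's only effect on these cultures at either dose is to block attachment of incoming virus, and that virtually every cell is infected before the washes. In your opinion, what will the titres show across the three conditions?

By the time a cell meets the compound, it has spent 90 minutes taking up virus and is already infected. Over the next 24 hours it translates and copies viral RNA and buds progeny, none of which requires further attachment. Progeny find virtually no uninfected cells, so blocking a second round costs no yield. Compound toxicity could lower titres in a real experiment, but your supposition excludes it, and virus-induced death should be equal across conditions.

The released virions do need to attach once more, on the BHK cells, and compound travels with them in the supernatant. However, at a rough yield of a million or more PFU per ml, you would count plaques at dilutions of around 10,000-fold or greater. That reduces 10 µM to 1 nM or less, so carryover would matter only if the block were extremely potent or persisted on the virions. Neither is implied here, and counts that scale with dilution would argue against interference from free compound.

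I expect essentially the same high titres with DMSO, 1 µM and 10 µM, with no dose response. That would show no post-entry effect while remaining fully compatible with an attachment block.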